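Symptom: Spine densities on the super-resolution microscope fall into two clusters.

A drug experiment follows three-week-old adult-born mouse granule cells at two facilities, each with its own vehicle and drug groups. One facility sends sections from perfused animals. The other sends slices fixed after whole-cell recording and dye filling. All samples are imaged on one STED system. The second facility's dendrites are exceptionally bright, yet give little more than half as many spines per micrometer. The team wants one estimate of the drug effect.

Likely cause: The preparation itself can lower density by about 45% in patched, filled immature granule cells. Strong signal argues against poor detection, so extra laser power is unlikely to help. Do not expect the spine gains associated with unpatched CA1 slices.

Remedy: Keep the raw densities separate. Divide the drug mean by the vehicle mean within each facility, then compare those ratios, because a proportional loss cancels. Evidence for proportionality is sparse, so confirm agreement before reporting a common fold change. To check the cause, have one facility prepare controls both ways.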